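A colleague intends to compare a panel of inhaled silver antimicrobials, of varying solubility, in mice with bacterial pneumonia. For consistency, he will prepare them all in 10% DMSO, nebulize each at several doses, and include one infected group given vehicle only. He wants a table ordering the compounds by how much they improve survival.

He should keep the water-soluble compounds in water, reserve DMSO for those that require it, and give each vehicle its own concurrent infected sham. Each benefit is then survival on treatment minus survival in the corresponding sham.

His uniform design looks fair, but soluble silver compounds can lose benefit with increasing dose in 10% DMSO while maintaining or gaining it in water. This is established for two silver carbene complexes in a mouse Pseudomonas model, where the high-dose gap is around 50 percentage points or more. Run-to-run variation may account for some of that, but the likely cause is DMSO interacting with dose, which his control cannot correct.

A single table would require a preliminary check of one soluble compound at low and high doses in both vehicles, with both shams, one cohort and one inoculum. At both doses, the confidence interval for the difference in benefit between vehicles would have to rule out a gap that could change his choice.

Without that evidence, he should produce two tables, one for each vehicle.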